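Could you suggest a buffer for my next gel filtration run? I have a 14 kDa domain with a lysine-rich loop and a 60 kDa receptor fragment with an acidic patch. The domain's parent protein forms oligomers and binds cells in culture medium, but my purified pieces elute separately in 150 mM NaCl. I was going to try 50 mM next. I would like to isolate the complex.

Go straight to 5 mM NaCl. Salt screens charged contacts while the column pulls partners apart, so even 10 mM may break a complex that works in medium.

Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Mix with twofold excess domain and, if nothing precipitates, run in that buffer. Accept losing free domain to the resin, and judge co-elution by SDS-PAGE against each protein alone.

Low salt encourages nonspecific binding, so confirm by thermophoresis at matching salt. These thresholds rest on little evidence, so raise NaCl gradually to find yours.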